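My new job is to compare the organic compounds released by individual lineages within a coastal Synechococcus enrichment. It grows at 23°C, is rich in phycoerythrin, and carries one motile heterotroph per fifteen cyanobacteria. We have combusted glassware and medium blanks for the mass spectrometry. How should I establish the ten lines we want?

Background carbon is the obvious worry, but the glassware and blanks cover that. I'm more concerned about attributing chemistry to one member of a partnership. Partners are hard to remove: they probably swim back to colonies through soft gels, and cells deprived of them often won't grow.

Liquid dilution could thus leave me few lines, while pour plates could give me lines whose passengers eat the released compounds. I might call a lineage a poor producer simply because it has hungry company.

So I'll let the founding cells share chemicals with bacteria across a barrier. I'll set live helpers at 100,000 per mL in 0.3% agarose medium, cover it with a 0.2 µm filter, and immediately spot about one cyanobacterium per 10 µL. Drying the spots fully should strand any accompanying swimmers. If colonies number about the same as the cells deposited, I'll have grounds to call them clones. I'll pick thirty, discard any that cloud marine broth within three days, and check the rest for SYBR-stained cells lacking chlorophyll, repeating after scale-up.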